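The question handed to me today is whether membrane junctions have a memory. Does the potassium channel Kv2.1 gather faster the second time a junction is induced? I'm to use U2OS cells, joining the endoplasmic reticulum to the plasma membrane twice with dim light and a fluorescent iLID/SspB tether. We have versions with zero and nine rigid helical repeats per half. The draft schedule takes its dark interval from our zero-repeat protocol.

I need nine repeats, since shorter spacers partly or largely exclude Kv2.1 in U2OS cells. In those cells, nine-repeat contacts also dissolve more slowly and leave more behind, so leftovers could pass for memory.

I'll put both constructs through an identical cycle, following recovery with non-activating light for at least five of the slower half-times. I'll fit contact area fraction to A(t) = P + (A_peak − P)exp(−kt), leaving the plateau P free. Then I'll compare half-times, ln2/k, and residual fractions, (P − A₀)/(A_peak − A₀), where A₀ is baseline, among cells with similar starting membrane fluorescence. If they differ, nine repeats gets its own interval.

My benchmate asks, "Can you count on a longer wait? What if the patches never clear?"

I can't count on it, because whether the remainder eventually disappears is unsettled. I'll confirm baseline before every second pulse. If cells don't get there, I'll first try lower expression, though that isn't a proven cure. Only cells back at baseline will enter the memory comparison.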